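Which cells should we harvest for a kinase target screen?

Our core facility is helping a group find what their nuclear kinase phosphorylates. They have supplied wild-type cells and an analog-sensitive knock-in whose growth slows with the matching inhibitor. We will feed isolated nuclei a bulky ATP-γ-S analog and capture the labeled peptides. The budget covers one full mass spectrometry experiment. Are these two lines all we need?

Ask for a third: the knock-in expressing extra, tagged analog-sensitive kinase. Have the group demonstrate higher expression by immunoblot and partner binding by co-immunoprecipitation. Slowed growth is no guarantee of adequate labeling, and with only endogenous enzyme your single run could overlook most sites, familiar substrates among them. Support for this fix is limited, so first compare all three lines on an inexpensive thiophosphate ester blot after alkylation, looking for a clear rise in specific signal. Two lines suffice if the knock-in already labels well above background and recovers established targets.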